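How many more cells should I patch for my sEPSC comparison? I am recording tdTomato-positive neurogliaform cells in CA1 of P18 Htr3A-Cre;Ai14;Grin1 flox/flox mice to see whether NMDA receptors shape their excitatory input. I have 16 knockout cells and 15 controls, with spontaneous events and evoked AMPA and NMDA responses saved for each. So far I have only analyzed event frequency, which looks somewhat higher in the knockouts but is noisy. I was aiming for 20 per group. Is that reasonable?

Best answer: Open the evoked traces first, because you may have only about eight affected cells. In this cross, roughly half of red neurogliaform cells retain NMDA/AMPA ratios above 1, and just a quarter lose the NMDA response altogether. Lumping them together can halve your apparent effect. The same allele gives almost total loss with Nkx2.1-Cre, so validation with another driver won't carry over.

Calculate each cell's ratio as peak NMDA current (+50 mV, AMPA receptors blocked) over peak AMPA current (−70 mV), using the same stimulus with inhibition blocked. Inspect NMDA amplitude as well, since AMPA currents can double. Take your lowest matched control ratio as the cutoff, plot frequency against ratio, and analyze the two sides separately.

Keep the high-ratio cells, and patch some unlabeled neurogliaform neighbors. If both look wild type while low-ratio cells differ, the effect is probably cell autonomous.

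For 20 affected cells, plan on about 40 mutant recordings, or 80 if you need complete nulls. These yields aren't firmly established, so adjust them to your own tally.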